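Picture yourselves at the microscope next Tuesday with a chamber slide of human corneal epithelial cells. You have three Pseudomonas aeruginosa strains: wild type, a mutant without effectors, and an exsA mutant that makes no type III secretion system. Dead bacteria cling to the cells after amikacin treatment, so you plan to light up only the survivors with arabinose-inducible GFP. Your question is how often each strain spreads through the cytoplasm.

Induce only the exsA mutant. Inducing that plasmid with arabinose can weaken secretion and cytoplasmic spread, while the exsA mutant remains vacuolar whatever you do. Label all three identically, and you risk shrinking the very difference you came to see. Give the wild type and the effectorless strain GFP under a type III secretion promoter instead. The exsA mutant cannot turn that promoter on, which is why it still needs arabinose. Remember the price: bacteria with the system off stay dark, so your reporter results describe only those expressing it.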